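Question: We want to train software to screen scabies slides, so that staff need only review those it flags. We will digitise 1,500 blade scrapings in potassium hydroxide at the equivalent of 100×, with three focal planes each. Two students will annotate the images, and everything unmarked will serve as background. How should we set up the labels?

Best answer: You are building a detector whose idea of the target will come entirely from its examples. If those cover only the classic appearance, other appearances are likely to be called negative, and testing against the same labels won't reveal it.

Marine biologists have this trouble with Richelia, a microbe inside diatoms that they count by its orange glow. Some populations glow red and are missed, even while orange ones in other hosts make the method seem sound.

For you, the classic forms are whole mites, eggs and fecal pellets. Label only those, and you will be teaching the software that severed legs and hatched shells are background. Slides containing nothing else may never reach a human.

Scrapings often hold such fragments without any intact mite or egg, so use five labels. A mite has mouthparts and most of its body, an egg has a complete shell, and pellets count only in piles. Mite fragments are detached mouthparts, legs or body pieces, some showing just a bristle or a few spines. Eggshell fragments are split shells, halves, slivers or scraps. Train the students on reference images and have an experienced reader review slivers and scraps, which mimic artefacts. Finally, measure sensitivity separately on held-out slides containing only fragments.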